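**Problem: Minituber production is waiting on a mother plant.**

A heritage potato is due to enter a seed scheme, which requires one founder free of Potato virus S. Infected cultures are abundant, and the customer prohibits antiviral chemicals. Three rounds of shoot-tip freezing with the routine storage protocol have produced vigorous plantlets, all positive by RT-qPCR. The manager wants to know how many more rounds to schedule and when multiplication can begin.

Further routine rounds are unlikely to supply a founder, because conditions favoring recovery probably spare infected cells. Schedule a pilot around 135 minutes of PVS2 at 22°C to find where regrowth after freezing falls to roughly 3–5%. Then treat well over 180 tips that way. Do not substitute a brief exposure, a modest extension or soaking without freezing, since these tend to leave the virus behind.

Allow at least six further months for testing and greenhouse retesting before release. Support for this target is limited, so keep the date provisional until a plant passes twice.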